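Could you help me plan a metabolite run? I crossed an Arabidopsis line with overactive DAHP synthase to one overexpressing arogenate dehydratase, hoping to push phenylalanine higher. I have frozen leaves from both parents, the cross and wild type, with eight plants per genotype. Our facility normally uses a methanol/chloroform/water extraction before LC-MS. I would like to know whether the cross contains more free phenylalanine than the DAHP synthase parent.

A quick run could hide a real improvement. The DAHP synthase parent may store arogenate, and water partitioning converts about half of that to phenylalanine, doing your added enzyme's job in the tube.

1. Extract 30–40 mg per plant in 400 µL of 2:1 methanol:chloroform with 25 µM norvaline for an hour on ice, and centrifuge.
2. Most importantly, partition each 175 µL of supernatant with 75 µL of chloroform and 135 µL of cold 1% 2-amino-2-methyl-1-propanol at pH 10.
3. Vortex, centrifuge, and freeze-dry the aqueous layer. Use 100 µL of 80% methanol with 1 mM NaOH to redissolve it.
4. Ask the facility for zwitterionic HILIC. Arogenate forms phenylalanine ions in the instrument as well, so have them locate phenylalanine by a standard's retention time and report the later m/z 164.071 peak separately as arogenate.
5. Include water-only duplicates without NaOH for every genotype. A shift from arogenate to phenylalanine reveals conversion.

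Compare the genotypes using the buffered samples. A few percent still converts, so treat small differences cautiously wherever arogenate greatly exceeds phenylalanine.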